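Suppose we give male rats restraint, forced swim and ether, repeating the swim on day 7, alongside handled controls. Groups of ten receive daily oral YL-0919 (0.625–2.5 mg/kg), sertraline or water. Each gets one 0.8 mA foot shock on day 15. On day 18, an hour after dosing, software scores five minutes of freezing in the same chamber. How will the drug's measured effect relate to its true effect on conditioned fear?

The software responds to an absence of movement, so we should ask what besides fear could make a rat still or keep it moving. A stimulant effect would break up freezing and imitate relief of fear, while sedation would add immobility and hide a real benefit. This deserves thought because you test an hour after dosing, with drug on board.

To account for a substantial fall in freezing, though, the drug would have to turn tens of seconds of fearful stillness into movement through motor activation alone. YL-0919 is a serotonin reuptake inhibitor with 5-HT1A partial agonist activity, and low, repeated oral doses are unlikely to cause that much stimulation or sedation. The same goes for sertraline at a conventional dose. If neither drug affected fear, I would expect treated rats to freeze about as much as stressed rats given water.

The stress procedure could also make rats less active, which would look like extra fear. However, the last swim is eleven days before testing, so fatigue and ether will be long gone. Any lingering reduction in exploration would have to produce sustained, complete immobility to count, and it would be shared by the stressed groups in which you compare drug with water. Movement in the chamber before the shock on day 15 offers a convenient check on both possibilities.

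The measured effect should therefore track the true effect on conditioned fear in direction and approximate size, without an important motor bias. If stressed rats given water freeze more than handled controls, and YL-0919 brings that down, you can reasonably read it as reduced contextual fear. Because dosing spans both conditioning and testing, that is the effect of the whole regimen, and it could arise during learning, consolidation or expression.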